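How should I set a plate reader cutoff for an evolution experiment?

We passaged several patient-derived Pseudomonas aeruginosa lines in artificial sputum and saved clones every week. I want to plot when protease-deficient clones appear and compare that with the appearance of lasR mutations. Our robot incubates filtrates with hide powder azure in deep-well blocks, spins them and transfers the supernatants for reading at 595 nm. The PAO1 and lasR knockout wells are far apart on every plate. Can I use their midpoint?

Change the substrate before choosing a cutoff. In some patient backgrounds, lasR mutants keep digesting hide, so a whole lineage could appear intact after losing most of its casein and elastin activity. Well-separated PAO1 wells cannot reveal this, and automation does not fix it.

Match replicate filtrates for harvest OD600 and test each in two ways. For the reader, shake 100 µL with 10 mg Elastin-Congo Red and 900 µL buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5) at 37°C for 6–18 hours, then spin and measure blank-corrected A495. For casein, place 30 µL on 6 mm disks on milk agar and measure diameter minus 6 mm after 16 hours at 37°C.

Calibrate both with dilutions of ancestral filtrate. Without viewing clone genotypes, set cutoffs between proficient and deficient controls, ideally from your own backgrounds. Count a clone as deficient when both results are low, and retest splits.

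Nobody has established how often hide powder fails, but running it alongside will show whether it does in your lines.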